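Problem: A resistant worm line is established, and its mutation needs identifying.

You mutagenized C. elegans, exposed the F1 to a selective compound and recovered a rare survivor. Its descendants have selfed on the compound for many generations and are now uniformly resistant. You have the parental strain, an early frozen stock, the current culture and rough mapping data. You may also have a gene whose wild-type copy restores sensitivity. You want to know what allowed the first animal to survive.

Most people would sequence the current culture and filter for homozygous variants. That can explain today's resistance while missing half of the original cause. An F1 may survive because it is heterozygous for two recessive loss-of-function mutations in one complex or pathway, which is called nonallelic noncomplementation. If either protects when homozygous, selection can fix it. The other becomes dispensable and tends to vanish if its homozygotes are dead or sterile. Neither uniform resistance nor rescue excludes this history.

1. Sequence the earliest unbackcrossed stock alongside the parent. This choice matters most, since extra coverage cannot recover an allele that has left the population. Use later cultures only for comparison. In future screens, freeze the first descendants and save their DNA.

2. Keep heterozygous as well as homozygous calls, even those well below an allele fraction of 0.5 or missing later. Include missense, nonsense, splice and frameshift changes. Retain essential genes, and do not assume gain of function.

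3. Narrow the candidates by mapping, then test each by RNAi in wild type under selection. Continue past the first hit. Partial knockdown can expose an essential gene, but a negative result excludes nothing.

4. Recreate the leading allele in a clean background and test both zygosities. If heterozygotes reproduce the founder's resistance, no partner search is needed. If transgene rescue and RNAi point to loss of function, expect heterozygotes to fail, leaving the founder unexplained.

5. Test double heterozygotes beside both single heterozygotes at the original dose. Survival of only the doubles supports an interaction. Score many animals, since survivors may be scarce and sickly.

6. Keep lethal or sterile alleles over a balancer, and genotype stocks after thawing.

Evidence for partner loss is thin, and true dominant alleles remain possible, so let the rebuilt genotypes decide.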